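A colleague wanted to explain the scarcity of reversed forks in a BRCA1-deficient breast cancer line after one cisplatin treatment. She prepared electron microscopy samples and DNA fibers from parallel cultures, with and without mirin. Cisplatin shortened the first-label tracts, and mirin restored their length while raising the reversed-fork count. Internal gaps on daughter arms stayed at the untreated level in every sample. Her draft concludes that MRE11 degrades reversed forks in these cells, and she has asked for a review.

Her conclusion is supported, and she should proceed with the usual analysis.

Recovery of reversed forks with mirin can mislead when many forks are repriming, for example after a pre-dose has raised PRIMPOL activity. MRE11 also acts on that gap-forming pathway, and its inhibition may divert forks into reversal. The warning signs would be intact fiber tracts and an excess of gapped forks that falls with mirin. Here, gaps stay at background with or without the inhibitor, so there is no sign of such a pool of forks. Her fibers also show the loss of nascent DNA independently of the microscopy.

To finish, she should first calculate reversed forks as a percentage of all scored replication intermediates in each sample, showing each biological replicate separately. Next she should summarize first-label tract lengths from two-color fibers only, because the second label shows that the fork was still active at the label change. Fractional shortening is one minus the treated median divided by the untreated median. Something around 30% would be ordinary for this kind of challenge.

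She should then compare cisplatin alone with cisplatin plus mirin for both measurements, using independent experiments as the unit of replication. The two rescues belong side by side in the figure, since their agreement carries the argument. The gap counts she already has can go underneath.

Finally, she should state that low reversal and shortened tracts, both rescued by mirin, support MRE11-dependent degradation of reversed forks after a single cisplatin treatment in this line. That claim requires no PRIMPOL manipulation or additional microscopy, and the draft can go forward.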